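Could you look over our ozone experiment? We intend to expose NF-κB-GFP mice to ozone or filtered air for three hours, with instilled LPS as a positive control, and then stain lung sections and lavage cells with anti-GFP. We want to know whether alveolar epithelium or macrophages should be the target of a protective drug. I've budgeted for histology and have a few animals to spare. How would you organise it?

Arrange things so that neither cell type can be rejected on staining alone. A sterile exposure that inflames the lung can give blank reporter staining despite a bright LPS control. Whether ozone does this in your line is something your own mice can tell you.

Use the spare animals for a time course to set the harvest. Then, from every mouse you stain, take a lavage neutrophil count and reserve a lobe for Cxcl1 and Cxcl5.

Should LPS fail to stain, repair the staining protocol. Should ozone raise nothing, reconsider delivery, dose and timing. Staining above the air group means you can pair imaging with qPCR. Inflammation without staining means you should rely on qPCR of isolated cells.

For that, prepare type II cells by dispase digestion with leukocyte and fibroblast depletion, confirming them by pro-surfactant protein C. Purify lavage macrophages by two hours of adherence and two rinses. Assay Cxcl1, Cxcl5, Tnf and Il1b, including LPS samples as positive controls. Subtract the average Actb and Hprt Ct to get ΔCt, subtract the matching air ΔCt, and calculate 2^(−ΔΔCt). Take the populations showing induction forward as drug targets.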